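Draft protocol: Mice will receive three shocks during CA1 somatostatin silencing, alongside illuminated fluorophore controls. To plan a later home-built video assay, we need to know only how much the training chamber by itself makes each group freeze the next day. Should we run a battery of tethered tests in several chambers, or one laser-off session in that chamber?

Comments: The circuit's state changes between learning and testing, which can leave a memory stored but hard to reach, probably because disinhibition alters which cells hold it. Results differ among labs, so anyone claiming failed formation should check by silencing again in novel and training contexts.

You, however, are asking only what the chamber evokes. Whether a mouse lacks the memory or cannot retrieve it, that number is the same. Choose the single session.

1. Return each mouse to the training chamber at 24 hours.
2. Record five minutes without laser or shocks.
3. Score blind, and report each group's freezing as natural recall.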